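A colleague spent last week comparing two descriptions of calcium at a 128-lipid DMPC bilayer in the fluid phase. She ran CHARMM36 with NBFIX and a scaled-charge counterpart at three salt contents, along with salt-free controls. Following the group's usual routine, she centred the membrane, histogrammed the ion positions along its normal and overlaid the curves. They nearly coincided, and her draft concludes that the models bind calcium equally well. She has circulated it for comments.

The overlay establishes where calcium sits, which is insufficient for this conclusion. NBFIX weakens direct calcium–oxygen contact, yet the ions can remain hydrated at the same depth. On a phosphatidylcholine such as DMPC, expect substantially fewer bound ions with NBFIX.

The main figure should be rebuilt from the existing trajectories. She should count, frame by frame, the distinct ions within 0.325 nm of any phosphate or ester carbonyl oxygen, having verified that this cutoff closes the first coordination shell in both models. The mean count divided by 128 goes on the vertical axis. The horizontal axis should show bulk concentration, calculated as 55.5 M times the ion-to-water ratio farthest from the bilayer. Each run needs repeated binding and release to be credible.

Her controls allow an independent test. Salt-induced changes in the headgroup α and β order parameters track bound charge and can be compared with NMR at matching bulk concentration.

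The conclusion should be confined to phosphatidylcholine. Phosphatidylserine requires counting carboxylate contacts as well, and NBFIX need not bind less there.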